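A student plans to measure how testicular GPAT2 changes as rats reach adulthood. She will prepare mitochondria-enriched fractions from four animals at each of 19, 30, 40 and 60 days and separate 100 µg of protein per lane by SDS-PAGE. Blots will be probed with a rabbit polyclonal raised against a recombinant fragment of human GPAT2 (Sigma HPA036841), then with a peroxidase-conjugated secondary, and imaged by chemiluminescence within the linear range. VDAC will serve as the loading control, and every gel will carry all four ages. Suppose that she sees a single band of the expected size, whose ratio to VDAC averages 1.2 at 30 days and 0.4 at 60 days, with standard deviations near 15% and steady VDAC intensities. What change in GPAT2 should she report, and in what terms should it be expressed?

The ratio falls from 1.2 to 0.4, far beyond the 15% scatter. Shared gels, linear detection and steady VDAC at equal protein loading make a denominator artefact unlikely. Weaker recognition of rat protein by an antibody against human GPAT2 applies at both ages and cancels.

Cross-reaction with GPAT1 would not cancel, and its similar size means one band cannot exclude it. However, the isoforms share only modest sequence identity, and GPAT2 is abundant in testis. GPAT1 would have to supply most of the 30-day signal and then fall steeply to create this result, which is unlikely. A constant contribution would instead understate the decline.

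Cell composition also differs between ages. By 60 days, spermatids contribute much more of the tissue and can dilute mitochondria from GPAT2-rich spermatocytes. That effect could be substantial, but it would explain the measured decline without invalidating it.

She should report that GPAT2 immunoreactivity relative to VDAC in testicular mitochondria-enriched fractions is about threefold lower at 60 than at 30 days, a decrease of roughly 67% (1.2 ± 0.18 versus 0.4 ± 0.06, mean ± SD, four rats each). This is relative abundance in the fraction, and does not establish a fall per expressing cell or per whole testis.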